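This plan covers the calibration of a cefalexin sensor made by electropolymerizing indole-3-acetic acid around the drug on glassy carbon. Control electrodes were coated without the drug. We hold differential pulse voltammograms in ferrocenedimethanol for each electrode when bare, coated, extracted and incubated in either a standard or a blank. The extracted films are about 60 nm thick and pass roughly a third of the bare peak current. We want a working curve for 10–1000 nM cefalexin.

Keep ferrocenedimethanol and calibrate from the voltammograms already recorded. A change of probe is needed when extraction leaves a film so thin and porous that the probe reacts almost as it would on bare carbon. Rebinding then has little effect on the current, however complete the blocking was before extraction. For anionic films only several nanometres thick, ferricyanide is the better starting choice because it remains hindered. Our extracted films pass only a third of the bare current, so they still limit ferrocenedimethanol while leaving a measurable peak. The analysis will proceed as usual.

1. For each electrode, calculate S = (I₀ − I)/I₀, where I₀ is the peak after extraction and I is the peak after incubation.
2. Fit S against log concentration, using only the first incubation of each film.
3. Fit the controls in the same way and report both slopes. Similar slopes would mean that much of the response is nonspecific.
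4. Estimate drift from the blanks.

Before measuring unknowns, we will check spike recovery and the response to related antibiotics.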